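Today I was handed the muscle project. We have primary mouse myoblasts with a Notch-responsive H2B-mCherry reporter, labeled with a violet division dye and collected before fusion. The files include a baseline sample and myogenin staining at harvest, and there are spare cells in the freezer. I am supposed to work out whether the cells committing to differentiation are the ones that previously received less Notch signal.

My instinct is to correct mCherry for divisions, but that assumes commitment leaves reporter persistence unchanged. In B cells carrying H2B-Venus, differentiating cells are more often dim at equal division number, and some precursors start dim despite high Hes1. That evidence is correlative and from one line, so I need to validate myoblasts myself.

I will inspect the baseline first. If it has two peaks, I will cut at the valley and note the dim percentage and bright median. Then comes my main test: within one violet peak, does the mCherry-low fraction increase with myogenin?

If it does, the cause could be real shutdown, faster protein removal or dim ancestors. I will sort bright and dim founders, measure Hes1 in both, and grow them apart, remembering that Hes1 has other regulators. After background subtraction, a starting signal F0 should become F0/2^n after n divisions. Less would suggest extra loss, and more would suggest new synthesis. I will exclude generations predicted to fade into background. Until then, my label for these cells is just "reporter-low."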